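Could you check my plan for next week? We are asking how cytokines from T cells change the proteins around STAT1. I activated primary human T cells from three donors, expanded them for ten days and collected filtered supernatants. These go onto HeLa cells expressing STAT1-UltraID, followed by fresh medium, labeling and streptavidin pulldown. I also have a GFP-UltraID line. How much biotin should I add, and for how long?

The usual pulse is 50 µM biotin for 10 minutes, and its weakness is that it can fail inside expanded primary human T cells, which may need 500 µM for hours. Your T cells only supply supernatant, however. The ligase is in HeLa cells, so use the usual pulse at 37°C, which also keeps your snapshot of the cytokine response sharp. Treat the GFP line identically, include dishes without added biotin, and wash well before lysis. Confirm biotin-dependent labeling on a streptavidin blot, then proceed with the pulldowns.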